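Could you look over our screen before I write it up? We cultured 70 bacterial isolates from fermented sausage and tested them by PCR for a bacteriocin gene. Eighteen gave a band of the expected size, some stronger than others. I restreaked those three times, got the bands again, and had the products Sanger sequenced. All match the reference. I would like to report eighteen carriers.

Measure gene copies per genome before counting anything. Run qPCR for your target and a single-copy chromosomal gene, using quantified standards, and divide target copies by reference copies. Roughly one or more supports carriage. Around 0.001 or less is a trace signal, and values between call for testing individual colonies. These boundaries rest on limited evidence, so check representatives by genome sequencing.

Your current checks cannot settle this. Template a thousand to millions of times below carrier levels can still give bands after five restreaks, and Sanger sequencing identifies it without showing whose it is.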